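On barely damp filter paper, Impatiens buds can sit with Agrobacterium for six days without being overgrown. They need that long to take up genes well, although the reason is unknown. The usual two or three days would make them seem untransformable.

Phage libraries can seem equally barren. When phages displaying sugar-binding proteins are repeatedly captured and regrown, rare binders accumulate slowly, possibly owing to weak binding and poor growth. Three or four rounds leave them too scarce to pick. In each case, routine ends the attempt while success is still on its way.

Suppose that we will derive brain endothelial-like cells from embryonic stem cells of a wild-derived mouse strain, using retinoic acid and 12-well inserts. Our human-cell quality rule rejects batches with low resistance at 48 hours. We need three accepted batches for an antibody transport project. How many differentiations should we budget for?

The budget rests on a rejection rule made for other cells.

| Case | Inherited limit | What may be thrown away |
|---|---|---|
| Buds | Two or three days | Transformable tissue |
| Phages | Three or four rounds | Real binders |
| Monolayers | 48 hours | Batches still tightening |

If this strain is slow, nearly every batch could fail the rule, however many we make. The match is one of logic only, so it cannot tell us how long to wait. The reason for suspicion is that an existing mouse embryonic stem cell model needs a week, passing about 140 Ω·cm² on day 3 on its way to 350–400.

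Run a pilot before fixing the budget. Coat with collagen IV (80 µg/mL) and fibronectin (20 µg/mL), and include laminin-211 as an alternative for this new line. Feed daily with retinoic acid, follow resistance through at least day 11, and discard nothing for low readings on days 2–3. Set the acceptance day on the observed plateau, and budget from the fraction passing then.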